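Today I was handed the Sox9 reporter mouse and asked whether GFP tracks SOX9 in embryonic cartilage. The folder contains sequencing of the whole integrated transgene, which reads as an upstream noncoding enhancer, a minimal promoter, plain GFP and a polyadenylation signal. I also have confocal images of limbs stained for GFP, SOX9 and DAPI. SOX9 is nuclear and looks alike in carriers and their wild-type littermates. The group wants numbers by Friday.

My first thought is whether the two channels are independent. Co-staining becomes circular when a reporter keeps some native coding sequence and the antibody recognizes the resulting fusion. Here the sequenced insert encodes only GFP, so there is no SOX9 fragment to bind. The normal nuclear staining agrees with that. I can go straight to counting double positives.

I will choose comparable cartilage fields using DAPI, so that bright green patches do not steer my sampling. I will score cells in single planes to avoid assigning one cell's nucleus to its neighbor's cytoplasm. Thresholds will stay fixed, and dim cells above background will count as positive.

For each embryo, I need two fractions. Double positives divided by all GFP cells will tell me how often the reporter is right. Double positives divided by all SOX9 cells will tell me how much of the population it captures. I will note where any mismatched cells lie and report the spread between embryos. The existing images are enough, so I can start this afternoon.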